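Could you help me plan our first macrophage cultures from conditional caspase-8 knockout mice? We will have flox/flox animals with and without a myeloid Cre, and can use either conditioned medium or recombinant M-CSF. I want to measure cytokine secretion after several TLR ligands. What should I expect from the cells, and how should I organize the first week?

You may well get deficient macrophages without blocking necroptosis, as this genotype can provide them in 100 ng/mL M-CSF. They can show extra death even at rest. Evidence on yield is thin and findings differ among labs, so make the first week a trial.

Start with roughly three animals per genotype and grow each marrow in both media. Replate on day 6. On day 7, record viable yield, test for remaining floxed allele and caspase-8 protein, and sample LDH. Then stimulate and sample LDH again.

Above all, keep an arm with RIPK signaling untouched. Necrostatin-1 or Ripk3 deletion reduces ATP-independent IL-1β secretion and some TNF and IL-6 responses, so either belongs in a parallel comparison. Don't add a null allele for insurance either, since flox/null marrow in L929 medium has failed for uncertain reasons.

Should caspase-8 remain, investigate escapers or weak Cre. Should cells be scarce or dying, try a Ripk3- or Mlkl-deficient background with matched controls, knowing that Ripk3 loss may not lower resting death. Otherwise, adopt whichever medium works, leave out the rescue, and confirm deletion in every preparation.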